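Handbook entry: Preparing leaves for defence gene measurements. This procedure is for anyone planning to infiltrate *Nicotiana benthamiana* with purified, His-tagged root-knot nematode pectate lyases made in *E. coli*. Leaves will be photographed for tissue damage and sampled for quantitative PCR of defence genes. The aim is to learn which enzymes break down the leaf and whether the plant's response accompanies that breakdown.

The infiltration buffer can decide whether a pectate lyase macerates a leaf. One nematode enzyme does so within hours at pH 3.8, but only faintly yellows tissue in phosphate-buffered saline.

1. Assay each enzyme on polygalacturonic acid from pH 3.8 to 10, because optima differ widely.
2. Dialyze each into phosphate-free buffer near its optimum, so that you do not overlook a destructive enzyme.
3. Infiltrate at 0.3 to 0.5 mg/mL beside that buffer alone, which reveals buffer injury.
4. Compare damage and transcripts with that matching control, and report the buffer with both.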